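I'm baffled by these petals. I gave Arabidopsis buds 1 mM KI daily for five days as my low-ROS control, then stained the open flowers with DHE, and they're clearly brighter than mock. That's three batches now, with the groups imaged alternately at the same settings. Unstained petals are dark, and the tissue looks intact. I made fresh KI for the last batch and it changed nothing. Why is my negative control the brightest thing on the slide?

Brighter DHE is what I'd expect in petals after five days of KI. Iodide lowers hydrogen peroxide, whereas DHE responds mainly to superoxide, so it isn't a negative control for that dye. Your repeats make the difference convincing, and I'd consider three causes.

1. Most likely, superoxide has risen as peroxide fell. Peroxide seems to restrain superoxide accumulation, though the mechanism in petals is unknown. KI doesn't do this in every tissue, so confirm it as below. Dosing at 0.1 to 0.3 mM, or only for the final day or two, may lessen it.
2. Treated petals may take up more dye, which can happen in tissue that looks intact. A brief dip in 0.05% toluidine blue will reveal a leaky cuticle, and a lower dose should help here too.
3. Residual iodide may be altering probe oxidation, since red DHE fluorescence isn't wholly specific. Rinse well before loading.

To separate these, run mock, 1 mM KCl, five-day KI and KI given only 30 minutes before staining. Stain sister petals with DHE, NBT and DAB, setting the DHE gain on five-day KI petals to avoid saturation. Darker NBT with paler DAB supports a real shift towards superoxide, provided the cuticle is sound. Any KI phenotype could then reflect either change, so report both. Brightening after brief KI points towards probe chemistry, and brightening with KCl implicates the salt.

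For a proper DHE negative control, give buds 5 mM n-propyl gallate on the same schedule, or pretreat petals with 1 to 10 mM Tiron for 30 to 60 minutes. If KI raises superoxide at every useful dose, try dimethylthiourea to lower peroxide, checking it with DHE too.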